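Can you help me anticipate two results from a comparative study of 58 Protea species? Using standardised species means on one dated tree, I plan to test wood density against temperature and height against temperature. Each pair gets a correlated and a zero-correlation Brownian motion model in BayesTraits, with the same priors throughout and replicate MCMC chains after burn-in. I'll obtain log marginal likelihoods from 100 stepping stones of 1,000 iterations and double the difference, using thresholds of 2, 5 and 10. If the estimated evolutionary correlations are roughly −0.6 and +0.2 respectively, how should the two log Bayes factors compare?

Wood density against temperature should give a much larger log Bayes factor, roughly 20 and well beyond your threshold of 10. Height against temperature should come out near zero or slightly negative, probably below 2.

Support depends on the size of the correlation, regardless of its sign. Twice the gain in maximum log likelihood is approximately −n ln(1 − r²), which for 58 species is about 26 at −0.6 and 2.4 at +0.2. The marginal likelihood then penalises the extra parameter by roughly 3–5 units on this scale, depending on the prior.

Could the stepping-stone sampling be too sparse? You have 100,000 iterations across closely spaced stones for models with only a few parameters and smooth likelihoods. Numerical error should be around a unit or less, far below the expected gap of about 20, and your replicate chains will show its size.

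You can expect very strong evidence that wood density decreases as lineages move into warmer climates, and no persuasive evidence for height, although a weak relationship would remain possible.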